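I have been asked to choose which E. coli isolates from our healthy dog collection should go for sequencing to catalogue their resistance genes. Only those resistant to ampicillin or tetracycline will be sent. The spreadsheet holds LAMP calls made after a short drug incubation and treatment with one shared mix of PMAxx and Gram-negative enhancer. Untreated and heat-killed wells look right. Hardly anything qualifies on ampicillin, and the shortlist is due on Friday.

Filtering this sheet could discard the very isolates we want. Ampicillin followed by dye and enhancer can erase a resistant cell's signal, and wells that never saw drug cannot warn me. Those negatives are indeterminate. Dropping enhancer everywhere could instead fill my list with false tetracycline resistance.

I need known resistant and susceptible strains, with and without each drug, under no dye, dye alone, and dye plus 1× enhancer. I will expose about 10^7 CFU/mL to 16 µg/mL ampicillin or 8 µg/mL tetracycline for 30 minutes at 37°C. Staining takes 25 µM PMAxx, 10 dark minutes, and 10 illuminated minutes on ice. Heat-killed and no-template wells stay in.

For each drug, I want exposed resistant cells to look live and susceptible ones to turn negative, with qPCR agreeing. That probably means enhancer for tetracycline only. Then I can rescreen, carrying both exposed strains each time.

The evidence behind these settings is slim, so I will check the doubtful isolates by broth microdilution before excluding any.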